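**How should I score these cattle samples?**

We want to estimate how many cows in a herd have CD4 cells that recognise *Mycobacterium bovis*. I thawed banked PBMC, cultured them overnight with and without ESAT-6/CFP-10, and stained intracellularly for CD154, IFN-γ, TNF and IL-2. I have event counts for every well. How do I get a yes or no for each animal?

**Best answer:** Most people would subtract control CD154 and count whatever stays positive. That can greatly overcount, because the remainder includes noise and non-specific activation.

Score cells producing any of your three cytokines instead. Run a one-sided Fisher's exact test on each cow's stimulated versus control counts. Accept animals with both a Benjamini–Hochberg adjusted value of at most 0.01 and a frequency at least triple their control.

The CD154 concern comes from limited human evidence that varies between labs, so check both readouts in comparable cattle of known interferon-gamma test status.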